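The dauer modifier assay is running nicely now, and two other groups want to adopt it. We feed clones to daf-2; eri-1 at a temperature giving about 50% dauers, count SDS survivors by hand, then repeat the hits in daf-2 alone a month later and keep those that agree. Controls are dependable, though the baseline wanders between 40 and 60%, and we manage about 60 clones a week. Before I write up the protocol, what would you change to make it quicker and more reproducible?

The main thing I'd change is the confirmation step. Retesting in daf-2 alone asks both whether a hit repeats and whether it works without enhanced RNAi, so you may be discarding real modifiers, particularly neuronal ones. Confirm in daf-2; eri-1 the following week, with three plates from independent cultures, and run daf-2 alongside, using two-sided tests. Report hits as working in both strains, working only in the sensitised one, or reversed. Check important ones in the last two groups with a mutant, since an interaction with eri-1 is also possible. Your earlier rejects deserve another look.

Expect many hits to weaken without eri-1, but a few may change direction, possibly because a gene has opposing roles in different tissues or because partial and severe knockdown act differently. If the two strains' confidence intervals lie on opposite sides of no effect, keep the clone and repeat it.

The wandering baseline is most likely temperature, because half a degree matters on the steep part of the dauer curve. Put a logger among the plates, equilibrate them beforehand, keep stacks shallow and randomise positions. Use a two to four hour egg lay to get roughly 100 animals per plate, and fix lawn age and scoring time. A range of 40 to 60% is workable if you compare each clone with four to six vector plates from the same strain and run, ideally as a difference in log odds, with plates as the replicates.

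For speed, replace hand counting with photographs. Image each plate for the total, treat with 1% SDS for a fixed 30 minutes, rinse, and transfer to unseeded agar. Two images a few seconds apart let you distinguish moving survivors from carcasses in Fiji. Check this against hand counts on about 20 plates spanning the range. If plate handling is the bigger burden, run the first pass in duplicate on 12-well agar plates, score by eye as low, unchanged or high, and count only the candidates, accepting that you'll miss some weak effects.

In the protocol, have each group find its own 50% temperature rather than copy your incubator setting. Specify the alleles, an enhancer and a suppressor control, and limits for rejecting a run. Send frozen stocks, and tell them to maintain worms at 15°C, since eri-1 animals become sterile at 25°C.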